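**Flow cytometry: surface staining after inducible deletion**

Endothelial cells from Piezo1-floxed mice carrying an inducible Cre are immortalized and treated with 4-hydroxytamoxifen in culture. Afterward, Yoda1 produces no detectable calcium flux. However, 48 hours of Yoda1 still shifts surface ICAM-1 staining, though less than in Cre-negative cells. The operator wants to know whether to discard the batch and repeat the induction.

**Likely causes**

The deletion may have worked, so keep the batch. A flux assay lasts minutes and cannot exclude other actions of Yoda1 over two days. Alternatively, some cells may have escaped recombination. Repeating the induction alone will not reliably distinguish these causes.

Losing PIEZO1 commonly eliminates slow Yoda1 responses, including those at four days, but some protein changes may be only partly reversed despite reduced early transcription. Results are inconsistent across laboratories, and dependence must be verified locally, marker by marker.

**Procedure**

1. Give Cre-positive and Cre-negative cultures the same induction. Treat them side by side with Yoda1 or time-matched vehicle on at least three independent occasions, and compare resting staining.
2. Confirm recombination by genotyping, and limit passaging. Repeat the flux assay at every passage used, including the maximum dose.
3. Verify general responsiveness with ATP for calcium and TNF for ICAM-1.
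4. Sample early mRNA and late surface protein over a range of doses.
5. Work out the retained fraction for each endpoint, using background-corrected median fluorescence for staining: R = log(Yoda1/vehicle in deleted cells) / log(Yoda1/vehicle in controls). Read zero as fully dependent and one as independent. Attach a confidence interval, and distrust R when the control shift is slight. Test the genotype-by-treatment interaction, pairing by experiment.
6. Cross-check with Piezo1 siRNA, and challenge early responses with an intracellular calcium chelator.

**If the shift remains**

Derive clones, validate them as null by genotype and function, and repeat the treatment. This is the deciding test. Loss of the shift in otherwise responsive clones points to functional cells in the bulk culture, whereas persistence supports off-target activity.

**What to report**

Assign only the eliminated portion to PIEZO1, and rest conclusions on conditions with robust control responses and low R. A residual here does not make late effects generally off-target, nor predict responses to shear, other agonists or in other cells.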